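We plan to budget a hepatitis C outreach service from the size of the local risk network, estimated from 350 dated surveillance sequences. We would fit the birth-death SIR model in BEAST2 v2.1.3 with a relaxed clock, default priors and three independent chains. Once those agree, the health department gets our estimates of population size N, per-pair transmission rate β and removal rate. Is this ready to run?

Look at how your data bear on the number you want. Early epidemic growth depends on β multiplied by N, and you are asking for each separately. Whenever observations mainly constrain a product, one factor can be too high and the other too low with little harm to the fit. Independent chains can all agree on the wrong pair.

Your budget rests on one such factor. With this version and its default priors, N can come out about five times too large and β about ten times too small, even while removal and sampling rates are estimated well. Nobody has established why the error runs that way. You could end up funding outreach to people who don't exist.

Keep BEAST2 for removal and sampling, but add approximate Bayesian computation (ABC) with a tree-shape kernel, which tends to be worse for those rates and much better for N and β. Time-scale a maximum-likelihood tree, simulate about ten trees per parameter proposal, prune them to 350 tips, and favour proposals with higher average similarity to yours. Run about 10,000 steps.

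Results differ between labs, so put simulated alignments with known parameters through both pipelines, and measure each one's error in N before sending the department a figure.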